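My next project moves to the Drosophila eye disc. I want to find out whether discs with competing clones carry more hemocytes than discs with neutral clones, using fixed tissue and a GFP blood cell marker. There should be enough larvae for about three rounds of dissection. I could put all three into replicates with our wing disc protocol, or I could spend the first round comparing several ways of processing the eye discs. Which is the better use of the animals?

These hemocytes sit on the outside of the tissue, where each wash can take some away. On fixed wing discs, unwashed numbers are highly variable, three or four gentle washes clear most cells from wildtype discs while competing discs hold more, and prolonged washing drains both. Even there, findings differ from lab to lab. Competing eye discs also carry extra hemocytes after washing, but I cannot assume they respond to wash number in the same way. Three replicates at one setting could just repeat a misleading answer.

In the first round I would fix both groups together and score GFP cells after zero, four and ten gentle washes of 10 minutes each, with another portion given four vigorous washes. If the competing-to-neutral ratio increases with gentle washing, that supports a difference in retention, which need not reflect recruitment in the larva. If it stays level, the washes are not producing the contrast.

I will take the second option, then use the remaining rounds to confirm the result under one unchanging protocol, listing unwashed counts next to washed ones.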